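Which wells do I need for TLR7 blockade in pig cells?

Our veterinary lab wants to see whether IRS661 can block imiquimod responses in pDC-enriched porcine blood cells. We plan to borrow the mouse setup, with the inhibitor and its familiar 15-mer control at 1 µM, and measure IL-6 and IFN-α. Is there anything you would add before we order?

Order a fully phosphorothioated IRS661 scramble as your first-choice control, and use it equimolar with the inhibitor. In mouse marrow-derived pDC cultures, the 15-mer itself induces IL-6 and some IFN-α at 1 µM. It also inflates IL-6 responses to polyU or influenza, exaggerating apparent blockade, even though agonist-driven IFN-α looks normal.

How pig cells respond to either oligo is something you'll have to find out. Run vehicle, 15-mer and scramble at your working dose, with and without imiquimod, and read both cytokines at 24 hours. Adopt the scramble only if it matches vehicle in every comparison.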